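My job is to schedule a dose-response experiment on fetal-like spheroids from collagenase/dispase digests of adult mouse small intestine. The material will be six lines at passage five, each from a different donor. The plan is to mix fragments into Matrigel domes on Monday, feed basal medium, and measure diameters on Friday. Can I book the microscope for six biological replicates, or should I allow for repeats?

These cells would be surrounded by gel with no chance to settle first. That can stall a culture, possibly because quiescent cells take spreading as their signal to grow. With a fresh wall digest it costs about two donors in three, which is why those are given an hour on top of set gel and then covered. A loss like that would leave me two replicates.

But the obstacle applies to getting growth started, and at passage five all six lines are long past it. Established spheroids replate well in ordinary domes.

I will book for six, with no extra rounds for failed establishment. On Monday I'll split the cysts while they are expanded and still clear, embed them directly, and feed on Wednesday. Friday's imaging fits their usual four-to-six-day cycle.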